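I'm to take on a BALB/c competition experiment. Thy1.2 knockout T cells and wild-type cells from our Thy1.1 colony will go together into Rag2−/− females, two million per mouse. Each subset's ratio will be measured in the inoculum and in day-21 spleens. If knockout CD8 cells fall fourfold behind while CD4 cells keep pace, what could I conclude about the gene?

Uneven mixing is the obvious objection, but measuring each subset in the inoculum takes care of it.

What bothers me more is that normal is defined by a different colony. Any long-kept line may have quirks unrelated to its job, and these get booked to the manipulation. Fly workers see this when a stock meant only to drive transgenes in glia stalls nerve-muscle remodelling by itself, for reasons unknown.

If our Thy1.1 CD8 cells are naturally stronger competitors, I'd be inventing a gene function. I don't know that they are, but there is an unexplained precedent. In CD45.2 Rag1−/− hosts, wild-type CD45.1 CD8 cells can outstrip their wild-type CD45.2 partners two- to tenfold with CD4 and B cells unmoved.

I could therefore report only a skew confounded with background, regardless of the CD4 result. To say more, I'll run Thy1.2 wild-type littermates against the same competitor, with identical hosts, sex, dose and harvest. I'll implicate the gene only if the knockout's input-corrected CD8 ratio falls convincingly below theirs.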